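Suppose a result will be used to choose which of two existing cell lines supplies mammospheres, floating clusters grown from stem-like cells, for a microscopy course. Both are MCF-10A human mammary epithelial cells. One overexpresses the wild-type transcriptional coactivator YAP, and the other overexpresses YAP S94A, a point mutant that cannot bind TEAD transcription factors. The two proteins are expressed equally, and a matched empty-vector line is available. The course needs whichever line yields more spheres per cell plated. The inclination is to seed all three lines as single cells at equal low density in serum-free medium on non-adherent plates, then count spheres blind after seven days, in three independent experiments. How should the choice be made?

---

Spheres counted on day seven, divided by cells seeded, is almost exactly the quantity the course cares about. It is tempting to skip the count, because TEAD mediates much of YAP's growth-promoting activity and so the wild-type line looks the likely winner. However, S94A retains other interactions, and growth in suspension need not follow growth on plastic. That expectation is a weaker basis for choosing than a direct comparison of two lines already in hand.

I do wonder whether each counted sphere will have grown from one cell. Floating cells can aggregate, and YAP can alter adhesion, so the lines might clump differently. Seeding single cells at equal low density limits this, though. Some residual merging would matter for an estimate of stem cell frequency, but much less for supplying clusters to examine under a microscope. Similarly, one line might win through better survival or faster division rather than greater stemness, and either would still give the course more spheres.

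Another possibility is that the difference reflects expression level or the history of each line rather than the mutation. Expression is equal, and the empty vector shows the baseline. Any remaining quirk belongs to the very line that would supply the class, so it is properly part of the comparison.

Counting noise and variation between days could also mislead, especially if spheres are scarce. Blinding keeps the expected winner from getting the benefit of borderline calls, and running all the lines in three independent experiments shows whether the ranking repeats. A difference too small to emerge consistently is unlikely to matter much for teaching, and the counts themselves will show whether the yield is adequate.

I would run the comparison as proposed and choose whichever of the two YAP lines gives more spheres per cell plated, even if that is the mutant. I am confident the design suits this choice, and if they are effectively tied, either line will serve the students equally well.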